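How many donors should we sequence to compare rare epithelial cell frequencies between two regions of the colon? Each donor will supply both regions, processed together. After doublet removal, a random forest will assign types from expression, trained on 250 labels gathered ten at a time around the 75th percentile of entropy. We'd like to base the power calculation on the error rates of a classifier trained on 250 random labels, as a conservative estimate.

Donor and batch differences are the usual concern, but your paired, jointly processed samples deal with those well.

I would question the word "conservative". It assumes that a softened form of a good selection rule must be at least as good as no rule. Yet sampling one narrow stretch of a ranking excludes the extremes that even chance would sometimes reach, and sacrifices coverage too.

On doublet-filtered expression data, selecting around the 75th entropy percentile gives a worse classifier than random selection. The reason is probably that rare types and ambiguous boundaries sit higher in the ranking. Those rare types are your endpoint, so your assumed error rates may be optimistic and your study underpowered. Extra donors also won't correct systematic misassignment.

Settle the training first. Leave doublets to your removal step, start with about 20 marker-chosen cells spanning the expected types, and label the ten highest-entropy cells per round until you reach 250. Track whether each rare type gets selected, since one that resembles a labeled type may never look uncertain. Then measure per-type errors on held-out cells, and calculate donor numbers from those.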